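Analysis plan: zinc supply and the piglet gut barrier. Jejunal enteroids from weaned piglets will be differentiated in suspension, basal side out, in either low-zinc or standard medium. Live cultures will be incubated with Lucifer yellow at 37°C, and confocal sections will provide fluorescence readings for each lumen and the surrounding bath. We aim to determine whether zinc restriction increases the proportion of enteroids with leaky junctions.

The primary outcome will be dye retention. Differentiated basal-out enteroids can pump Lucifer yellow inward, probably through apical BCRP, so counting bright lumens as leaky could reverse the zinc effect. Evidence is limited to human cultures and varies between laboratories. We will therefore check accumulation in a piglet pilot, with and without the BCRP inhibitor Ko143.

If accumulation occurs, we will preload with 100 µM dye until the signal plateaus, initially trying 30 minutes. About 40 enteroids per condition will be followed for 90 minutes in calcium-containing medium. Retention is R(t)/R(0), where R is luminal divided by adjacent bath intensity and time zero is the end of loading. We will then add EDTA in excess of divalent cations and reimage after 30 minutes.

Enteroids will count as intact if they load, retain and release the dye, using a cutoff separating untreated from EDTA-treated controls. Those that never load will be reported as indeterminate. A parallel washout will check for leaks masked by pumping. If the pilot shows dark controls that fill after EDTA, we will score exclusion instead.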